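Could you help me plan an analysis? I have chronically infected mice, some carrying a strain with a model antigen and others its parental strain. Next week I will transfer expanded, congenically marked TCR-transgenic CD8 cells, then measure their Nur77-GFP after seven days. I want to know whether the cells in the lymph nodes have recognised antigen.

By day seven, expanded cells can show identical GFP with and without antigen while division-dye dilution differs about fivefold. Let dilution decide.

Apply CellTrace Violet just before transfer. Among congenically gated donors, measure the percentage as dim as unlabelled host CD8 cells. Subtract the time-matched parental mean from the antigen group's mean. A reproducibly positive difference shows antigen-dependent stimulation.

Non-draining nodes cannot supply that baseline, as they may be equally positive despite little pathogen DNA. Evidence on the reporter is limited, so check whether it separates your groups.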